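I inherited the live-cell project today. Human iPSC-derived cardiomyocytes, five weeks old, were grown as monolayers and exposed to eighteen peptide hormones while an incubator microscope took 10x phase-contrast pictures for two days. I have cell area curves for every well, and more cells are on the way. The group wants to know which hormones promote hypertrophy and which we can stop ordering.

These cells can switch on hypertrophy-associated genes without covering any more of the dish. Even endothelin-1 may leave their area unchanged, so a flat curve gives me no reason to drop a hormone. An endpoint proBNP stain would not settle it, because staining can overlook a two- to fivefold rise in mRNA.

I therefore need qPCR on all eighteen. I will dose for 24 hours without serum, at nontoxic concentrations, in four differentiations. Each gets vehicle, 100 nM endothelin-1 and, as a moderate stimulus, 10 nM bryostatin-1. For NPPA and NPPB, I will subtract the mean Cq of ACTB and 18S to get ΔCq, then calculate 2^−(ΔCq treated − ΔCq vehicle).

My cutoff should come from vehicle scatter, with 1.5-fold as an unvalidated placeholder. We stop ordering a hormone only if both positive controls work and the upper confidence limits for both genes sit below that cutoff. Borderline ones get repeated.

Evidence across cell lines is thin, so I will compare my curves with the transcripts to learn how ours behaves.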